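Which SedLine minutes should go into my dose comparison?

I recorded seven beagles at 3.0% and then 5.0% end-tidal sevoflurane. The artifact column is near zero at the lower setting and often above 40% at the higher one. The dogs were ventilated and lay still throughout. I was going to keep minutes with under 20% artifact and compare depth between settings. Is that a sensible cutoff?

Any cutoff used alone could delete your deepest minutes, because SedLine sometimes flags heavily suppressed canine EEG as artifact. Read the raw trace alongside suppression ratio and muscle activity first. If it is nearly flat, with little muscle activity and acceptable impedance, keep it as likely suppression and review dose and blood pressure. Report results with and without exclusions.

Inspect unflagged minutes too, since they can be heavily suppressed. On limited evidence, artifact at peak suppression averages above awake levels with sevoflurane but below them with isoflurane or propofol, and nobody knows why.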